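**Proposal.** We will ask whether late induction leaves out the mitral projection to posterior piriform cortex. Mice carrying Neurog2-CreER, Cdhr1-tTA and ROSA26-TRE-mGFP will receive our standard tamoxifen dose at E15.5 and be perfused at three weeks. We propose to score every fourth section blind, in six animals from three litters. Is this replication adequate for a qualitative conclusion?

**Review.** The conclusion would rest on not seeing something, so I considered what a tagged neuron must additionally do to be seen. If a whole class cannot produce the signal, it vanishes from every replicate and the driver seems more selective than it is. That happens with TRE-tdTomato-sypGFP, which barely displays mitral axons even when these drivers capture the cells.

It requires, however, a reporter that is blind to the population being excluded. Yours is ROSA26-TRE-mGFP, which is known to show mitral projections with this same driver pair. An empty posterior piriform cortex in an otherwise labelled brain is therefore evidence about what the induction captured.

What remains is ordinary variation between animals and pregnancies, which three litters reasonably address for a qualitative claim. Run the six mice as proposed and report the pattern in each.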